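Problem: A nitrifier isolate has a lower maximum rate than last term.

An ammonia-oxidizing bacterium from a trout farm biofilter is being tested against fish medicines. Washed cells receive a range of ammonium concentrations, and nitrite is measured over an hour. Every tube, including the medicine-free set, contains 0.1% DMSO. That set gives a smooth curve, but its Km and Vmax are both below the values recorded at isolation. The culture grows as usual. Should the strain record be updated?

Check the solvent first. In ammonia-oxidizing bacteria, 0.1% DMSO can reduce both apparent Km and Vmax by roughly 10% to a third while leaving growth normal. Findings are mixed, and Nitrosospira multiformis seems more sensitive than Nitrosomonas europaea, so test your isolate directly.

Split about four independent washed cultures, and run saturating ammonium curves with and without DMSO. Compare each parameter separately, since Vmax/Km may barely move. Enter the solvent-free values in the record. Accept DMSO curves as substitutes only if the 95% intervals for both paired ratios fit within your tolerance.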